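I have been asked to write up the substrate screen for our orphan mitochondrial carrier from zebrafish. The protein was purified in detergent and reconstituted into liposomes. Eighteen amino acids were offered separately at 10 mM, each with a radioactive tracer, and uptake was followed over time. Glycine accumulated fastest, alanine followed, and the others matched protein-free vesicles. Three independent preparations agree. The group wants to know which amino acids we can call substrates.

Glycine and alanine at the top of a list make me pause over what was measured. They can mislead when the readout is the melting temperature of a carrier in detergent, because even 10 mM can add roughly 0.5–1°C regardless of what the protein transports. With that kind of data, I would test both on carriers with known, unrelated substrates before believing the hits, however well they repeated.

These numbers, though, are uptake into liposomes. Nothing here infers recognition from stability. The labelled amino acid itself ends up in the vesicles, and the protein-free controls account for passage through the lipid alone. A thermal comparison with other carriers would not change my reading, since direct transport measurements take precedence.

I will do the ordinary analysis. For each amino acid, I will subtract the protein-free time course, fit the early linear portion and divide the slope by the amount of reconstituted protein. Then I will give the mean and uncertainty across preparations and report that the carrier transports glycine and, more slowly under these conditions, alanine.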